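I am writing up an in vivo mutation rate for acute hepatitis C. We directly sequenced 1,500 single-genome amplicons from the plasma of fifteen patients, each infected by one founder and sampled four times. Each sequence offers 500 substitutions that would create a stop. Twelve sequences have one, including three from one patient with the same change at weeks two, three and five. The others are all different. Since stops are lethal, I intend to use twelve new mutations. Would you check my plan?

The three matching sequences most likely descend from one mutation, so your count should probably be ten. Persistence over weeks suggests that this stop was not immediately lethal. Intact genomes may supply the missing proteins, although that is inferred rather than demonstrated in hepatitis C.

First, check for excess G-to-A changes at tryptophan codons in APOBEC3 contexts. Any editing targets would need their own rate, with repeats merged only given evidence of shared ancestry.

If that screen is clean, count the trio once. The expected number of chance matching pairs per patient is R × n(n−1)/2 × (μ/3)². With R = 500 targets, n = 100 genomes and μ = 4×10⁻⁵, that is only about 0.0004. Shared linked mutations would strengthen the case.

Keep every sequence in the denominator, so T = 1,500 × 500 = 750,000. Then μ = 3 × 10/T = 4×10⁻⁵ per nucleotide per cycle.

Report the trio, the uncollapsed value of 4.8×10⁻⁵ and an exact Poisson interval, whose roughly twofold uncertainty exceeds this correction. Inherited singletons and reverse transcription errors probably leave the estimate somewhat high.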